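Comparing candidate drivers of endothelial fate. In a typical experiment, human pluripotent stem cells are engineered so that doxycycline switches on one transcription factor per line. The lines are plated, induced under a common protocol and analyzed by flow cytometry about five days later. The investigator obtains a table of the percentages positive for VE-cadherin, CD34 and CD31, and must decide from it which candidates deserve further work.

A common protocol seems fair, but factors differ in the conditions they need. Two choices can change the apparent order. The first is whether the cells are passaged: sparse replating can increase SOX17-driven VE-cadherin positivity by about an order of magnitude. The second is the base medium: exchanging LaSR basal for plain DMEM/F12 can turn ETV2 from a partial converter into an almost complete one.

Each candidate should therefore be induced in LaSR basal, mTeSR and plain DMEM/F12, both with and without replating. For the replated arm, cells are released with Accutase on day 2 and seeded on laminin-511 fragment at about 18,000 cells/cm², with doxycycline and 5 µM Y-27632. Induction length and added growth factors are held constant, and uninduced wells define background. Supplements come afterwards. FGF2, for example, chiefly adds CD31 to SOX17-induced cells.

The case for replating rests largely on one factor in one line, so promising conditions should be repeated in another line. Rejection is justified when a demonstrably expressed factor remains ineffective across media, densities and induction periods.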